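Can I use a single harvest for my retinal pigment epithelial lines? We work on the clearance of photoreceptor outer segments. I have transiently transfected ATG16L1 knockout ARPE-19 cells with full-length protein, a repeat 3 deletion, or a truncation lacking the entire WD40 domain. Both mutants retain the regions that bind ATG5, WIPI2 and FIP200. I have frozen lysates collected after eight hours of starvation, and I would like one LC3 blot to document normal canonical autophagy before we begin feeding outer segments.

Your repeat 3 construct keeps six parts of a propeller that needs seven to close. That is likely to be more damaging than the truncation. Expect LC3-II near knockout levels, even with bafilomycin, which only preserves what has already been made. FIP200 binding can disappear despite the retained site.

The eight-hour harvest is also a problem. Without the whole domain, a starvation response that normally takes about an hour can take around six, so your blot could pass a slow mutant. It also says nothing about basal turnover, which may be as poor as in the knockout. I would proceed as follows.

1. Add K490A, the better choice for impairing single-membrane lipidation while sparing Torin1-induced lipidation.
2. Build stable lines with matched expression. Keep knockout, full-length and whole-domain deletion controls, and confirm that the full-length line behaves like parental ARPE-19, since excess ATG16L1 can inhibit autophagy.
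3. Harvest at 0, 1, 3, 6 and 12 hours of starvation or Torin1, adding 24 hours for Torin1. Normalize LC3-II to loading, then subtract the value without bafilomycin from the value with it. A slow mutant eventually shows flux, whereas an inactive one stays flat.
4. Label with azidohomoalanine for 18 hours, chase for two hours, and read the remaining label after another 12. More label means less degradation. Compare untreated lines directly, since scaling each to its own control erases basal differences.
5. Immunoprecipitate ATG16L1 before and after induction, and probe for FIP200, WIPI2 and ATG5. Weaker FIP200 or WIPI2 binding with intact ATG5 binding suggests faulty recruitment. If the repeat deletion fares worse than the truncation, suspect interference from the remnant.

The supporting evidence is narrow and comes from tagged proteins in HeLa cells. Reports on whole-domain removal conflict, so use steps 3 and 4 to establish what it does in ARPE-19.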